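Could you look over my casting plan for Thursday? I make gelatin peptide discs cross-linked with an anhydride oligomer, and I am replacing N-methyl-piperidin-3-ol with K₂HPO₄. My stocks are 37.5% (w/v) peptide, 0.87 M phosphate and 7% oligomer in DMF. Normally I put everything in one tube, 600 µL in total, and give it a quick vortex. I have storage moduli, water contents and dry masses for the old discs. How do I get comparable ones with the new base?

Your single quick vortex needs to become two separate mixing steps. Phosphate this concentrated throws a white precipitate in peptide solution. It will redissolve, but with oligomer already in the tube, the network starts forming in a patchy mixture and ends up softer.

1. Combine 240 µL of peptide with 60 µL of phosphate.
2. Mix thoroughly for 30 s or longer, until no cloudiness remains. This step matters most.
3. Add 300 µL of oligomer and start your timer.
4. Vortex for 5 s and fill the moulds promptly.

Keep the full phosphate dose when you see the cloudiness, since the base keeps the amines reactive. Do not move phosphate to the end either, as the solid would then have to dissolve during cross-linking.

Allow roughly three times your usual gelation time, and establish the pouring window with a spare disc. The evidence for this mixing order is limited, so compare swollen modulus, water content and salt-corrected dry mass after washing with your organic-base discs. They should be broadly similar.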